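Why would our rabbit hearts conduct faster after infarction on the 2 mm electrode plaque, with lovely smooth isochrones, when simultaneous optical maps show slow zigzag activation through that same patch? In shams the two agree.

The plaque is most likely overestimating velocity because it cannot resolve the pathways. Surviving bundles are much narrower than 2 mm, and separate branches of a zigzag wave can reach adjacent electrodes almost together. The software reads that short delay as fast conduction. The same coarse sampling, helped by interpolation, smooths the isochrones, so their appearance cannot validate the speed. Shams agree because they really do have one broad wavefront, which is how the same plaque can rank the groups backwards.

Two other things could contribute. Electrodes over scar may be timing far-field signals from healthy muscle, so look for broad deflections that coincide across channels, and repick the sharp, often late, local components using bipolar or Laplacian signals. Breakthrough from deeper layers can also look fast, and should appear optically as spots spreading outward.

The quickest test is to downsample both groups' optical signals in steps to the 2 mm electrode grid, repicking activation times and running the plaque analysis each time. Plot velocity against spacing. If the infarct maps turn smooth and overtake the shams, spacing is enough to cause the reversal. If they stay slower than the plaque reports, compare electrical and optical times site by site to look for wrong picks.

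I'd report optical velocities for both groups, stating the resolution, with transit time and electrogram fractionation from the plaque. For electrical velocities, try spacing of 0.5 mm or less and pace beside the patch from two directions. Even that can miss fine bundles, so check it against the optical maps.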